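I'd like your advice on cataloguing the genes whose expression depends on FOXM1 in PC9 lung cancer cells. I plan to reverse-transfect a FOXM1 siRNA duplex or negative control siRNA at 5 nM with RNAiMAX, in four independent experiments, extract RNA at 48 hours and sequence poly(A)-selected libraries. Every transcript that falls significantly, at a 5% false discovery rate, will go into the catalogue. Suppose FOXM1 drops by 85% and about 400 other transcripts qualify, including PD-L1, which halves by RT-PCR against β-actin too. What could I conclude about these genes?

The inference depends on whether the duplex does anything besides deplete FOXM1. An siRNA also behaves like a microRNA, repressing transcripts whose 3′ untranslated regions match its seed, nucleotides 2 to 8 of the guide. Using 5 nM reduces this activity without abolishing it, and a single duplex can lower tens to hundreds of unintended transcripts, some by half. That could be a substantial share of the 400.

Nothing in the design separates these effects from FOXM1 loss. The negative control has a different seed, and all four experiments reproduce the same off-target repression, which therefore passes the false discovery threshold as a real change. RT-PCR confirms that PD-L1 RNA fell but cannot identify why.

A second consideration is that FOXM1 depletion can slow the cell cycle within 48 hours, lowering proliferation transcripts indirectly. This is acceptable in a catalogue of dependence, provided the genes are not called direct targets.

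The supportable conclusion is that about 400 transcripts fall in response to this particular duplex. The list probably mixes true FOXM1-dependent genes, especially mitotic ones such as CCNB1 and PLK1, with off-target genes, and PD-L1 could belong to either group. Before cataloguing, repeat the sequencing with at least two further effective duplexes carrying different seeds, or with CRISPR interference, and retain the concordant changes. Checking the existing list for seed-match enrichment would indicate the extent of contamination. For PD-L1, restoration by siRNA-resistant FOXM1 would provide strong evidence of dependence.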